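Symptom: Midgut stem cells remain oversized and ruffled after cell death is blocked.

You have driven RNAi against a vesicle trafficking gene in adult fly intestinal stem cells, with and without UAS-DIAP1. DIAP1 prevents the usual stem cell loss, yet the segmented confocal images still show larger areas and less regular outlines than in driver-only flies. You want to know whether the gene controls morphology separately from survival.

Possible cause: DIAP1 can increase stem cell area without any RNAi, even when cell number is unchanged. Because outlines grow more convoluted with size, a comparison against driver-only flies can suggest two lasting defects where there are none.

Check: Raise a DIAP1-only group alongside the other three, matched for age. If RNAi plus DIAP1 gives larger cells than this group, a size effect beyond apoptosis is supported. Comparable enlargement settles nothing.

Remedy: Calculate form factor as 4π × area/perimeter², and obtain its Spearman correlation with area in each genotype. Where shape tracks size, restrict the analysis to a shared window containing similarly sized cells. Test gut medians for RNAi plus DIAP1 against DIAP1 alone to assess persistence, then against RNAi alone to assess rescue. Use the major/minor axis ratio to distinguish stretching from ruffling. Avoid merely subtracting the DIAP1-only mean, because knockdown may change how shape depends on size.

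Reporting: Give results for several windows and for all cells. Include counts, as large control cells may be scarce.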